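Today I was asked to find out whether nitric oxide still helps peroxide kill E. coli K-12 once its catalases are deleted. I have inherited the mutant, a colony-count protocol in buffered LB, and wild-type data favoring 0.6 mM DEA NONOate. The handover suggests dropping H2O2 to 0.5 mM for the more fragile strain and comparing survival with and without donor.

Before copying that donor dose, I should ask why it won. Catalase needs about 0.6 mM for nearly full inhibition, whereas respiration stops at around 0.03 mM. Blocked respiration promotes Fenton damage, so my mutant could get all its sensitization from very little donor. Beyond that I would mostly be adding protection, perhaps through iron binding, though that mechanism is unproven. Keeping 0.6 mM would probably hand me a false negative.

I will therefore lead with 0.06 mM donor and 0.5 mM H2O2. Around that pair I will run every combination of 0, 0.06, 0.15 and 0.6 mM donor and 0, 0.25, 0.5 and 0.75 mM peroxide.

From the surviving fractions S, I will calculate I = log10[S(both) / (S(donor) × S(H2O2))] and look for negative values that disappear as donor rises. A lone zero could be cancellation.

These doses assume 45 minutes at pH 8 and 37 °C, so I should check where oxygen consumption stops in my vessels. If low donor sensitizes, I will delete fre, expecting to lose most of the effect.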